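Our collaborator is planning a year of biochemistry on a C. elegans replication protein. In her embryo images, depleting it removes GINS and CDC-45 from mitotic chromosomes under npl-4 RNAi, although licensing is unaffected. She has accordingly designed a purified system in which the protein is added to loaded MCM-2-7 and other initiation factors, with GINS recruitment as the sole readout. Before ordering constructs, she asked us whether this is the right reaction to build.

The choice of reaction depends on the protein being an assembly factor, which her images have not established. Depleting the activator SLD-2 also leaves little mitotic CMG, although GINS is recruited in S phase. If her protein behaves similarly, she could spend a year measuring a step that does not need it. We recommended settling this in embryos first.

1. Deplete the protein without npl-4 RNAi in a strain with tagged GINS and histone. Include untreated embryos, cdc-45 RNAi to block assembly, and an mcm-10 deletion to delay activation.
2. Film the female pronucleus from the end of meiosis II through decondensation. This timing matters most, because either defect holds the chromosomes condensed and makes bound proteins visible. Pronuclear migration is too late.
3. Measure the delay and compare chromosomal with nucleoplasmic GINS, using the controls to set thresholds.
4. Read a delay without bound GINS as failed assembly, given normal licensing and nuclear GINS. Read a delay with persistent GINS as likely failed activation, and confirm that CDC-45 is present.
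5. Corroborate an activation result. Early EdU incorporation should fall, though it also falls when assembly fails. A strong block should prevent TIM-1 accumulation and give few RPA foci compared with rnr-1 RNAi. Test whether the protein's own binding needs CDC-45 or GINS, as that of known activators does.
6. If nothing changes, check depletion. For weak RNAi, tag the endogenous gene with GFP, use GFP RNAi, verify signal loss, and use validated mCherry reporters. Test redundancy in the mcm-10 deletion, looking for a longer delay while CMG still accumulates.

If assembly fails, her recruitment assay is appropriate, although the embryos cannot exclude an additional activation role. If activation fails, she should build a reaction that measures DNA unwinding after CMG has formed. The construct order should wait for that answer.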